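If several things are delivered together, do they all work together? Cells given a mixture of three or more plasmids often express only some, although they take up many copies. The reason is unknown, and adding DNA does not rescue lipid-based delivery. Only a separate reporter for each plasmid reveals which cells express the full set.

In general, delivery is no proof of complete action, and partial cases blur the effect being sought.

**Worked case**

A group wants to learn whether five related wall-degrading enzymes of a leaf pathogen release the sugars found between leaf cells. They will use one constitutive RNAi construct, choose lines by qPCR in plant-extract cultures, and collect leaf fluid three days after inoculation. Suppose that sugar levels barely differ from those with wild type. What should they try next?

Several targets have been bundled into one treatment and presumed to stay affected, although any that slip out can go on doing the group's work. The construct resembles the plasmid mixture, and a line silencing only some genes resembles a partly expressing cell. The remaining enzymes could release sugar, and the group would wrongly look elsewhere for its source.

The resemblance stops short of mechanism, and of remedy, because these genes must be checked in the right place as well as individually. Targets knocked down in culture can escape in the host, sometimes exceeding wild type. The group should rescreen its candidates in leaves, with wild-type and empty-vector controls and at least three replicates. They should measure every target and untargeted paralog early and on day three, and assay total enzyme activity. If the same genes escape in all lines, they should redesign the construct.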